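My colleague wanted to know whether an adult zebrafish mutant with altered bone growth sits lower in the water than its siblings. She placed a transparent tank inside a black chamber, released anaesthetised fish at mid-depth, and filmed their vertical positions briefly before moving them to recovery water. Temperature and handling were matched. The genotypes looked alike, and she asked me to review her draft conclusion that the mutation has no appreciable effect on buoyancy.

Swimming depth can depend on how exposed a fish perceives itself to be, so a sheltered chamber can erase a mutant's bottom-dwelling while wild types look unchanged. That is why behavioural comparisons need both exposed and enclosed recordings. Her fish, however, were anaesthetised. They rose or sank passively, and a view of the room could not influence that movement. The chamber is suitable, and an exposed repeat is unnecessary. She should compare genotypes as usual and keep her conclusion, provided the confidence interval excludes a meaningful buoyancy difference.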